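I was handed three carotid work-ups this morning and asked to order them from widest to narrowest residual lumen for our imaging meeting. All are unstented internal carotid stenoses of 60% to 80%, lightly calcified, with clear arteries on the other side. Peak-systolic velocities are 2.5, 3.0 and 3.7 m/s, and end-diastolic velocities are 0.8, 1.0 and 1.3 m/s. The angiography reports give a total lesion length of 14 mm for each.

Before I sort by speed, is there a reason the fastest jet might not mark the smallest lumen? That can happen when lesions differ in length. Beyond roughly 7 mm, a longer narrowing tends to run faster for a given area, even though viscous resistance would suggest the reverse. With a mixture of short and long plaques, I would need to model velocity against length divided by area.

These three are all 14 mm long, however. Length divided by area can then vary only through area, so an adjustment could not change the order. Reports of the length effect are mixed anyway, and I would check it against reference imaging before using it on another set of patients. Nothing in today's job depends on it.

I will rank by velocity as usual. The 2.5 m/s lesion goes down as widest, the 3.0 m/s lesion as intermediate and the 3.7 m/s lesion as narrowest. The diastolic readings give the same sequence, so that is the list I am sending.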